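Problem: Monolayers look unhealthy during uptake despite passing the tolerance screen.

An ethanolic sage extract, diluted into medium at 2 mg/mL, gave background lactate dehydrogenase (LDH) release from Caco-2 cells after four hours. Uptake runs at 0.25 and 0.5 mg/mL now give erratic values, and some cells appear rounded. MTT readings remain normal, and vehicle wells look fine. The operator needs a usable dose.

Possible cause: The working doses may be more damaging than the screened dose. At high concentrations, membrane-active constituents may precipitate, producing a leakage curve that climbs and then falls. Short-term MTT can miss this injury.

Action: Screen 0.25 and 0.5 mg/mL directly, within seven twofold dilutions descending from 2 mg/mL. Prepare these in ethanol and add the same volume of each to medium. After four hours, express LDH release as 100 × (sample − vehicle) / (total lysis − vehicle). Find the lowest concentration above 10% and use only tested concentrations beneath it. If there are none, dilute further. Repeat uptake, sampling those wells for LDH too.

Solubility check: Read cell-free mixtures at 370 nm, centrifuge briefly at low speed, and read the supernatants. Losing a larger share of absorbance at higher doses points to precipitation. Removing the solids does not make those doses valid.

Caution: This explanation rests on limited evidence. Spike lysate with extract to learn whether assay suppression contributes to the low reading.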